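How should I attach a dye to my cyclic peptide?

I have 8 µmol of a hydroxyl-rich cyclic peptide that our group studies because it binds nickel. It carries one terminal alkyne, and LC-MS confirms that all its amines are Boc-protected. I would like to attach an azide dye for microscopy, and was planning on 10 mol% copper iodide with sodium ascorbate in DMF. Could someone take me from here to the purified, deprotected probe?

Make one change: include a copper ligand, such as 2,2′-bipyridine, from the start. A peptide that binds nickel may bind copper too. Boc covers the amines, but the clustered hydroxyls and amides remain, and your plan supplies ten peptide molecules for every copper. You could get no product at all.

Try the following on a small portion first.

1. Dissolve the peptide at about 8 mM in DMF, which means 1 mL for your whole batch. Add two equivalents of azide and keep it under argon.
2. Premix 0.2 equivalents each of copper(I) iodide and bipyridine, and add them with 0.4 equivalents of sodium ascorbate. These loadings are starting guesses.
3. Run LC-MS after two hours at room temperature. Warm to 60°C if conversion is slow.
4. Confirm product before purifying. Its neutral mass is the alkyne mass plus the azide mass. Look for singly and doubly charged ions, loss of alkyne, and dye absorbance in the new peptide peak.
5. Purify on C18 with 10–90% acetonitrile in water containing 0.1% TFA.
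6. Remove Boc with concentrated hydrochloric acid and isopropanol (1:3) for two hours at room temperature, then repurify.

If it stalls, couple your dye to a simple alkyne with and without the peptide before giving it more time. Failure only with peptide suggests trapped catalyst, while failure in both suggests bad reagents or oxygen. For trapping, compare small reactions with more copper-bipyridine or with THPTA or TBTA, which are standard ligands you would need to test here.

The evidence for this advice is thin, and results differ between labs. Trapping is only the likely explanation, since bipyridine may also stabilize copper(I) or speed catalysis. Two small vials, with and without ligand, will show whether it matters for your peptide.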